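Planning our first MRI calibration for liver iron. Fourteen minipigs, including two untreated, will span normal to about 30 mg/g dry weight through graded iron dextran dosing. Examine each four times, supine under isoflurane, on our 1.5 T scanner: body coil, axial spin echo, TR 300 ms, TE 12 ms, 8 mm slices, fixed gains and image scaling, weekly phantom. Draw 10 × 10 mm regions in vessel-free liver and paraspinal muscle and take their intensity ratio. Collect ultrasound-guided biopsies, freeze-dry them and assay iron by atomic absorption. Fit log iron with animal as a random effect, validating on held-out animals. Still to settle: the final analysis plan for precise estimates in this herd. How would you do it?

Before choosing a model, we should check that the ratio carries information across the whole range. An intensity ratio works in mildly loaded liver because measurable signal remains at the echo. Heavier loading darkens the liver, and the background in our images will show how much margin remains. But the iron information we want lies in the numerator, so why are we dividing at all? A reference helps when the fluctuations it shares with liver outweigh its own independent scatter. That is plausible when gains or coils change between examinations. We use one scanner and body coil with fixed gains and scaling, so the shared part should be small.

Muscle's own scatter remains. At TR 300 ms its long T1 allows little recovery, making it a weak reference that can vary with tissue composition and region placement. Any percentage error in muscle passes straight into the ratio, so we risk making a good liver measurement worse.

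I would fit log iron against untransformed mean liver signal, with the animal random effect and the weekly phantom as our check on stability. We still record muscle and compare the ratio model by leaving out whole pigs, retaining it only if it reduces percentage error against biopsy. The resulting curve applies to this setup alone, which suits our aim for this herd.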